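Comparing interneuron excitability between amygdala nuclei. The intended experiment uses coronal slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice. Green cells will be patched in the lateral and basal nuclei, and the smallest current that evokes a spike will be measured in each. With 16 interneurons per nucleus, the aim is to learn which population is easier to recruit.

Green cells in these slices are a mixture of interneurons and principal neurons. Expect principal cells in about a quarter of recordings, and CaMKII staining in about a third of green somata. An apparent difference between nuclei could therefore reflect how many principal cells landed in each sample.

Before recording, double-label spare sections from about three mice for CaMKII and GABA. Verify that nearby principal neurons are well stained, and inspect about 100 green cells per mouse. The proportion with CaMKII but no GABA is p. If it is high, use at least N/(1 − p) as an initial recording target. For 16 interneurons and p of one third, this gives 24 cells per nucleus.

The essential step comes during recording. Continue the current steps beyond threshold to obtain spike trains, and assign each cell a type from its firing. Load 0.2% biocytin and verify the type anatomically where possible. Skipping large somata is no substitute, because it also discards CCK basket cells. Compare the nuclei using identified interneurons, and report all other cells separately.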